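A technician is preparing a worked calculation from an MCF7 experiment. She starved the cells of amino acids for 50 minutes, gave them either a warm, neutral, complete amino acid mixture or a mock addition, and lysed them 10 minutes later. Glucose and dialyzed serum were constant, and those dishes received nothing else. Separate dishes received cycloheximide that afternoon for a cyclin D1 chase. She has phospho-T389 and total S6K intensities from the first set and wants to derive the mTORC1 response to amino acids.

S6K phosphorylation reflects both the stimulus reaching mTORC1 and the inhibitors restraining it, so a change can be assigned to amino acids only if the treatment does not independently remove those inhibitors.

That condition can fail when cycloheximide is used to make amino acids accumulate. Consider NPRL2, a subunit of the inhibitory GATOR1 complex. If it is made at rate s and degraded with rate constant k, its amount N follows dN/dt = s − kN and settles at s/k. Blocking translation sets s to zero, leaving a fraction e^(−kt), or 2^(−t/half-life). A half-life of about 15 minutes would remove over a third within 10 minutes, although that estimate comes from tagged, overexpressed protein and may not hold for the native form.

Here, cycloheximide went only into separate dishes. The cells used for S6K received amino acids directly, so no drug interrupted NPRL2 replacement. The ordinary comparison is valid without an NPRL2 time course, and it follows in five steps.

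1. Subtract local background from each band, using exposures within the linear range. Call the phospho-T389 intensity P and the total S6K intensity T.
2. Let L be the amount of S6K loaded and f the fraction phosphorylated. Then P = aLf and T = bL, where a and b are detection constants.
3. Divide to obtain R = P/T = (a/b)f. The amount loaded cancels.
4. For samples on the same blot, divide again: R(fed)/R(mock) = f(fed)/f(mock). The detection constants cancel, leaving the fold change in phosphorylation. If the mock band is indistinguishable from background, report the two R values instead.
5. Calculate this for each independent repeat and summarize the values with their spread.

She can report the result as the mTORC1 response to amino acid add-back.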